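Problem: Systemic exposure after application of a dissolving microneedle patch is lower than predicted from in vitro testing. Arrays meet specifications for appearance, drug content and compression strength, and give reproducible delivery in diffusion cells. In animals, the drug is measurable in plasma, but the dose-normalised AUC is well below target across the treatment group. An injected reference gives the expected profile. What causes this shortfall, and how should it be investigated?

The likeliest cause is incomplete insertion or early patch detachment. Living skin flexes and moves, so compression tests and well-supported skin in diffusion cells can overpredict delivery. Alternatively, needles may dissolve too slowly, since diffusion cells overhydrate skin, or deposited drug may remain locally. Tips made mostly of poorly soluble drug may need days in living minipig skin, and any still attached leave with the patch.

Run a mass balance in a few animals, assaying used patches, surface swabs and application-site skin. Check insertion by dye staining or optical coherence tomography.

Drug on the patch or surface with few punctures calls for a controlled applicator and taut, supported skin. Good punctures with undissolved needles call for firmer fixation or longer wear. Extend wear in the live target species until tips are gone and residual drug levels off. High skin recovery suggests a depot, so extend plasma sampling before improving drug solubility. If drug remains unaccounted for, verify extraction recovery, then investigate degradation in skin.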